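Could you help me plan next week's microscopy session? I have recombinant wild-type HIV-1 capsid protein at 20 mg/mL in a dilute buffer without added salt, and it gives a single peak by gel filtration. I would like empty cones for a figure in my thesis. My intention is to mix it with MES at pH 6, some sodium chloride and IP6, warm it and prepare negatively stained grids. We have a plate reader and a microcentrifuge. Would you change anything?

Your conditions are suitable. I would change them if you had HIV-2 capsid protein, which fails to assemble in NaCl even at 3 M with IP6. That protein assembles within minutes in 1 M glutamate, and it calls for pH 7.0 because acid gives mostly spheres. Yours comes from HIV-1, which needs no glutamate and forms cones with IP6 at pH 6, so proceed as you intended.

1. Prepare 0.5 M MES and 50 mM IP6, each adjusted to pH 6.0, along with 1 M NaCl.
2. For 100 µL, mix 10 µL of MES, 10 µL of NaCl, 8 µL of IP6 and 22 µL of water. Finish with 50 µL of protein. This gives 10 mg/mL protein in 50 mM MES, 100 mM NaCl and 4 mM IP6.
3. Make a blank with storage buffer in place of protein. Hold both at 37 °C for an hour, reading absorbance at 350 nm. Allow longer if the signal is still climbing.
4. Before spinning anything, leave 3.5 µL on a glow-discharged grid for 90 seconds. Wash and stain it with 2% uranyl acetate.
5. Save a little of the whole reaction, then spin the rest at 16,000 × g for ten minutes at room temperature. Keep the supernatant and rinse the pellet with complete assembly buffer.
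6. Run equivalent amounts of the whole reaction, supernatant and pellet on a gel to see how much protein sedimented.
7. Score the shapes of at least 50 particles from several grid squares. Aggregates also cloud the solution and sediment, so the images are your evidence of ordered assembly.

Labs have had mixed results with capsid salt requirements, so try one reaction and confirm that it contains cones before committing the rest of your stock.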